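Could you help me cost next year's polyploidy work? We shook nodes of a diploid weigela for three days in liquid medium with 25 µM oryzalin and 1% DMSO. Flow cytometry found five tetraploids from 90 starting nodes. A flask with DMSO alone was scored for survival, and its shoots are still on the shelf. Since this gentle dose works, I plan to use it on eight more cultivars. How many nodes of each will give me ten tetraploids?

Before budgeting, check that the dose did anything. Shaking with solvent can itself yield a few percent tetraploids, even from diploid axillary buds. Evidence for this is limited, and it may not carry over to your other cultivars.

Run your DMSO-only shoots through the cytometer, one per surviving node. If that group was small or handled differently, repeat both groups together with 90 nodes each. Subtract control yield from treated yield, calculate a confidence interval, and apply Fisher's exact test. Unless oryzalin clearly wins, pilot higher doses against each cultivar's own control before ordering anything.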